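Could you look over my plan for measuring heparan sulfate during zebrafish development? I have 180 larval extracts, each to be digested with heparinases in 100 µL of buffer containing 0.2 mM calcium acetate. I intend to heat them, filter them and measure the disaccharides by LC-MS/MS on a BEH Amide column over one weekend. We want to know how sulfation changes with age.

Calcium in a digest survives heating and ultrafiltration, and it is the presumed reason BEH Amide columns can quickly stop resolving disaccharide isomers. Protect yours with EDTA, even though heat already stops the enzymes. Once digestion finishes, add 5.3 µL of 50 mM stock per 100 µL, giving 2.5 mM, which must exceed total calcium plus magnesium. Then heat and filter through regenerated cellulose, since polyethersulfone and polypropylene plates can leach PEG-like polymers. Evidence for the protection is limited, so follow isomer resolution in a pooled larval digest all weekend.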